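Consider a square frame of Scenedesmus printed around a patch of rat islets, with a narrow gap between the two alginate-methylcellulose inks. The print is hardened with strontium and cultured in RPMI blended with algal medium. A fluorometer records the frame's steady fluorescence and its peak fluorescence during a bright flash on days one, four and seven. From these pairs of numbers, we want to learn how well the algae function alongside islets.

Begin with the signal. Light absorbed by chlorophyll drives photochemistry, becomes heat or returns as fluorescence. Steady fluorescence, F, is measured with all three routes available. A saturating flash briefly closes the photochemical route, raising fluorescence to Fm′. The share used by photosystem II is therefore Y(II) = (Fm′ − F)/Fm′.

This share falls toward zero in dying algae, whatever injured them. It thus reflects their handling as well as their present surroundings. Passing directly from strontium into RPMI-based medium can kill Scenedesmus, and because the frames initially look normal, the decline is easily blamed on the islets. To measure the effect of co-culture, we must first prevent that injury. Five minutes in algal TRIS-phosphate (TP) medium does so, whereas a rinse leaves most of the activity lost. This part rests on observation, as the mechanism is unknown.

The procedure follows from these constraints.

1. Because the islets also meet the TP, replace its ammonium chloride with 0.75 g/L sodium nitrate.
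2. Blend three parts RPMI with one part TP, keeping serum, supplements and algal trace elements at full strength. Use 100 µg/mL ampicillin, since penicillin/streptomycin harms the algae.
3. Harden the print in 70 mM SrCl₂ for ten minutes and drain it.
4. Immediately immerse all of it in TP for five minutes, and only then change to the blend.
5. Incubate at 37 °C and 5% CO₂ under 590–660 nm light at about 100 µmol photons/m²/s.

Interpretation requires two references. Frames kept in TP show the attainable yield, and unsoaked prints show the cost of direct transfer. Soaked frames may need four to seven days to reach the first reference, so consult greening and dissolved oxygen before declaring failure. Fluorescence from chlorophyll says nothing about islets, so stain those for viability with and without soaking. Finally, an unexplained effect in one strain cannot safely be extrapolated, so repeat these controls for another alga, another crosslinker or unblended RPMI.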